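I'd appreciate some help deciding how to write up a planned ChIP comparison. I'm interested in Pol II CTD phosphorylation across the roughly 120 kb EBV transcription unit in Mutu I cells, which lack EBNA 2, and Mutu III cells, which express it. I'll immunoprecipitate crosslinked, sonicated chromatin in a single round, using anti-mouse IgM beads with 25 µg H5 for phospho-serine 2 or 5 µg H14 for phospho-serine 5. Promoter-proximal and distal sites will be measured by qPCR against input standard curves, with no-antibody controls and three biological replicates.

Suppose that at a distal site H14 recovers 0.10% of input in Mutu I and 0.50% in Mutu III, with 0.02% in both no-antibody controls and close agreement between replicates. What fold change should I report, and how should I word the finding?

The anti-mouse IgM beads could retain chromatin directly or cross-react with human IgM from these B cells. However, the no-antibody tubes experience the same beads and lysate, and they recover only 0.02% in both lines, so differential bead background cannot explain the result. Input normalisation also accounts for differences in EBV copy number. Subtraction leaves 0.08% in Mutu I and 0.48% in Mutu III, a sixfold ratio, compared with fivefold before correction.

H14 recovery reflects both how much polymerase is present and how much of it carries accessible phospho-serine 5. Sixfold more polymerase with unchanged phosphorylation would give the same result, which is quite plausible because the long transcription unit is active in Mutu III and largely silent in Mutu I. This limits the wording but leaves the measurement valid. A claim about phosphorylation per polymerase would need parallel total Pol II ChIP.

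The figure to report is sixfold, worded as follows: “Background-subtracted ChIP signal for serine 5-phosphorylated Pol II at the distal site was sixfold higher in EBNA 2-expressing Mutu III cells than in Mutu I cells (0.48% versus 0.08% of input; three biological replicates). This may reflect greater polymerase occupancy, greater phosphorylation per polymerase, or both.”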